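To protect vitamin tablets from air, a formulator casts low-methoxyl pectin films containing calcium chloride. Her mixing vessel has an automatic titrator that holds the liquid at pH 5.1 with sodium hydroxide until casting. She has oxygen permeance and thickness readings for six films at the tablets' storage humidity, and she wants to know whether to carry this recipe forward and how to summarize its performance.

Permeance readings arise as oxygen diffuses between calcium-bridged chains. Bridging requires carboxylates, and acid equilibrium makes the ionized-to-protonated ratio 10^(pH − 3.5). The ionized fraction is therefore 1/(1 + 10^(3.5 − pH)).

When chloride drags the pH to 3.5, this equals one-half, which favors substituting equimolar propionate or acetate. Her titrator holds 5.1, giving about 98%, so she can keep chloride.

Since permeance equals permeability divided by thickness, she should report mean permeance times thickness. Evidence on salt effects is uneven, and a matched propionate batch would check her choice.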